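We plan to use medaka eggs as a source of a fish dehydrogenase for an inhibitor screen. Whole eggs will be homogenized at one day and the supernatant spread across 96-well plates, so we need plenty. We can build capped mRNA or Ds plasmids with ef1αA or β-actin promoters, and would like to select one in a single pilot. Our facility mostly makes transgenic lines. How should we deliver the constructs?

Best answer. Be careful about borrowing one delivery method for all three from people with a different goal. Candidates seldom peak under the same conditions, so a common protocol flatters whichever it happens to fit. Plant researchers meet this with enzymes that soften leaves: an acid-loving one seems almost useless in neutral buffer.

Your equivalent of the buffer is the injection site. Your facility will probably suggest cytoplasm, since little passes from yolk into the embryo. There the constructs roughly tie, and you would settle for about a third of the possible yield. Your homogenate, though, includes protein made outside the embryo.

For one-day whole-egg lysates, the ef1αA plasmid in yolk gives about 3.5 times the cytoplasmic activity. Neither β-actin nor mRNA shares that large gain, and its explanation is unproven.

Mix 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA and inject 2–4 nL into one-cell yolks, using a quarter more eggs than usual. After a day at 28°C, homogenize 40 eggs per 50 µL, yolk included. The figures come from luciferase, so include both sites in your pilot before scaling up.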